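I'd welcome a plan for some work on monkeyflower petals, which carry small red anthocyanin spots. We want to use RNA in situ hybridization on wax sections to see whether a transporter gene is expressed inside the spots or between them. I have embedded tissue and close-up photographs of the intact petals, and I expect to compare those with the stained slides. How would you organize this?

Comparing finished slides with petal photographs is the normal route, but it skips a stage when the slice itself might show spots. In snapdragon, soluble pigments can remain visible in wax, then disappear during dewaxing and further processing. That evidence is thin, and whether it extends to your monkeyflowers is uncertain.

Cut through the spotted area and check the slides with the wax intact. Photograph any red, keeping track of section identities, to guide you to the spots after hybridization. Make that inspection first, then run your usual protocol.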